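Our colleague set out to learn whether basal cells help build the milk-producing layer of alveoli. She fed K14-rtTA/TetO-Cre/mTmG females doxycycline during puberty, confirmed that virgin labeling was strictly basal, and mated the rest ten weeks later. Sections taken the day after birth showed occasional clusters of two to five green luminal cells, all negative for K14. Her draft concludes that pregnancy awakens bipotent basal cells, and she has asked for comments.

Clusters like these can arise when K14-rtTA/TetO-Cre fires in luminal cells during pregnancy without doxycycline. Momentary Cre expression turns a cell and its daughters green for good, so clean virgins, a ten-week wait and negative K14 staining are all compatible with leak.

The draft chiefly needs never-induced females with all three transgenes, collected the day after their first delivery. Leak is only thinly documented, and these animals will give her colony's rate. She should record luminal clones per epithelial area, clone sizes and the labeled luminal fraction, then subtract control means from induced means, treating each mouse as one replicate. Clusters lacking green basal neighbors would further favor a luminal source.

Only an excess over background would justify pursuing bipotency, and it might still reflect luminal cells marked during puberty. She should then label nearly all luminal cells and test for dilution in ducts and alveoli separately, excluding expansion of those left unlabeled.

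Meanwhile, her conclusion should read, "These clusters probably reflect doxycycline-independent recombination in luminal cells and do not establish basal ancestry."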